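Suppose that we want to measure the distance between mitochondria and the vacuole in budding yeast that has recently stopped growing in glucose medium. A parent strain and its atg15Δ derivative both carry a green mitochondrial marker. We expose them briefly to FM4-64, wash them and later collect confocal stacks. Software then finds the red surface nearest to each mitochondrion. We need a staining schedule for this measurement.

Dye passes from plasma membrane to endosomes to vacuole, so red signal = surface dye + endosomal dye + vacuolar dye. Red identifies the vacuole only once the first two terms are small. Slower transport postpones that moment, so the 30-minute chase of log phase becomes about 3 hours in early stationary phase. Deleting ATG15 or PEP4 postpones it further, often leaving delivery unfinished. Each strain therefore needs its own chase. Because the evidence is only qualitative, test 3, 4 and 5 hours, taking the earliest with rims matching transmitted light. If none works, outline vacuoles independently.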